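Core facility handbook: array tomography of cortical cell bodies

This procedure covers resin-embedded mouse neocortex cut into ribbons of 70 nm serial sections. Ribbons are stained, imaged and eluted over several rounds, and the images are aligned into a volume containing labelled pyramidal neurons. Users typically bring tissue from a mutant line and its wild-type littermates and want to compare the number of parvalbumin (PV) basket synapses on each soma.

1. Define synapses without using gephyrin. Require GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent GABA-A receptor α1 on at least one. Even at this resolution, roughly 20–35% of inhibitory synapses on somata show no gephyrin, against about 10–15% on dendrites. Demanding it lowers counts, selects large boutons, and lets a mutation that affects the scaffold imitate synapse loss.

2. Plan rounds covering those four markers, PV, the cell label and gephyrin. PV identifies the input, while gephyrin is kept for later description. CCK baskets need their own marker, such as CB1.

3. Reconstruct each soma and list all touching PV/VGAT boutons with gephyrin concealed. Rerun with several size cutoffs, because strict ones disproportionately exclude gephyrin-negative terminals.

4. Apply the rule in step 1, checking that α1 sits between the bouton and this particular soma. Otherwise, terminals on neighbouring cells enter the count.

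5. Reveal gephyrin and examine every section through each contact, since a small cluster is easily overlooked. Record "detected" or "undetected". The latter proves neither absence nor a silent synapse.

6. Report appositions, confirmed synapses and the gephyrin-positive fraction for every cell and animal. The fraction varies with cell and method, so a fixed correction is unsafe. In confocal intrabody work, for example, about 60% of appositions may be negative.

7. Compare with rough expectations to catch gross errors. A whole soma carries about 100 apposed boutons in layer 2/3 and 125 in layer 5, and about 65–80% of verified synapses show gephyrin. Strong dendritic signal on the same sections argues against staining failure. Never tune towards complete colocalisation.

8. Confirm some negative contacts by electron microscopy before quoting absolute numbers. The supporting evidence is sparse and other laboratories report mixed findings, so each new region or age needs its own check.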